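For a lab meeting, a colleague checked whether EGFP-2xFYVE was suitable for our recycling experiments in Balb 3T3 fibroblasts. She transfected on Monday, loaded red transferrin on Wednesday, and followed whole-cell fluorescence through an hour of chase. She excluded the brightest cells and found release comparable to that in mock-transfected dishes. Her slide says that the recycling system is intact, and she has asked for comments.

The slide should claim only that release is normal. Under these conditions, 2xFYVE can sequester enough PI3P to resemble Vps34 inhibition. Rab11a scatters, the pericentriolar compartment disappears, and transferrin gathers in enlarged Rab5 endosomes, from which it apparently leaves at the usual rate. Dropping bright cells does not solve this, because central accumulation also fails at lower expression.

She should load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and collect confocal stacks. Untransfected neighbours, EGFP alone and the non-binding double C215S mutant provide the comparison.

For each cell, she should measure background-corrected Rab11a in a 90-degree sector facing the centrosome and extending half a nuclear diameter, then divide by the cell total. Subnuclear signal should be scored separately from the periphery. Controls should have about half in the sector, with roughly 40% of transferrin overlapping Rab11a.

Plotting both measures against EGFP intensity will show whether any expression level is acceptable. Until then, we should study this compartment in probe-free cells, using EEA1 staining to identify early endosomes.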